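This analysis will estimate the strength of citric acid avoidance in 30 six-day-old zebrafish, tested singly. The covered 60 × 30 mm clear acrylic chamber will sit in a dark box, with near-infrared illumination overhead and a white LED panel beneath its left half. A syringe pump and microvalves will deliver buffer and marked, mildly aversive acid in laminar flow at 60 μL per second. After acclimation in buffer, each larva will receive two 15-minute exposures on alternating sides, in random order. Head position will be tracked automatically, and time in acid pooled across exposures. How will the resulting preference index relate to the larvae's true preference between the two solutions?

If I imagine this estimate coming out wrong despite clean streams, good tracking and balanced sides, I work back to the white panel beneath the left half. Six-day-old larvae generally prefer light to darkness, often strongly, so each larva faces a visual choice on top of a mild chemical one. Swapping the acid's side prevents that bias from masquerading as avoidance, and pooled buffer data would look reassuringly neutral. But a larva that always stays left also scores exactly 50% in acid, whatever it thinks of the solution.

How much would a less extreme bias matter? As a rough illustration, I suppose that acid halves the odds of occupying a side. Under even lighting, the larva spends 33% of its time in acid, giving an acid-minus-buffer index of −0.33. With an 80% baseline preference for light, it spends about 67% in acid when acid is on the left and 11% when it is on the right. Pooling gives 39%, or an index of −0.22. With a 90% light preference, the index shrinks to about −0.13. Plausible phototaxis therefore removes a third or more of the effect, and more larvae would not restore it.

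I also wonder about filling time. Assuming a depth of 2–3 mm, one chamber volume takes roughly 60–90 seconds to pass. That could dilute the estimate modestly, but following the marked boundary and excluding the transition deals with it.

I expect the pooled index to underestimate the true avoidance, lying closer to zero and possibly hiding a mild response. I would switch off the white panel and track under infrared alone, or light the whole floor evenly, then confirm roughly equal left and right occupancy in buffer. I would also inspect acid-left and acid-right exposures separately before pooling them.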